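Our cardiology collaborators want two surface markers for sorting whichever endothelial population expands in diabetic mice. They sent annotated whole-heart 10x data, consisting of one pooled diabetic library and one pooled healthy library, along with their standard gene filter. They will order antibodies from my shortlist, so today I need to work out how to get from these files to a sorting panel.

The antibodies will only be useful if the population exists, so the subclustering comes first. Diabetes and library are the same variable here. If I simply apply their filter and take the most diabetic cluster, I might be selecting cells grouped by Cmss1 and Cdk8, which can climb across a whole library despite looking like respectable markers.

I can check that using the cells I was about to discard. I'll calculate diabetic versus healthy fold changes within fibroblasts, macrophages, pericytes and endothelium, then collect genes that more than double everywhere or fall below half everywhere. Diabetes is systemic, so a shared metabolic or inflammatory program stays. Scattered, unrelated genes go on the exclusion list with Cmss1, Cdk8, Gm42418 and Malat1.

I'll withhold that list from the variable features before scaling and PCA, preserve the counts, and cluster both ways. Only a population that survives with sensible markers gets a panel, and no suspect gene makes the shortlist. The evidence for those named genes is only observational, and I'll tell our collaborators that confirming the expansion requires replicates.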